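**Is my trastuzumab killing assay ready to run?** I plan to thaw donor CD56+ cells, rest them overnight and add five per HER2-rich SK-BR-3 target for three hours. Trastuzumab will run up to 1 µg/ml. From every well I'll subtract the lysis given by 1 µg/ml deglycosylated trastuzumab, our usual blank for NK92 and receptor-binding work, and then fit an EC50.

**Best answer:** People will warn you that thawed cells are sluggish, but your overnight rest allows for that. I'm more concerned that your zero is something turned down, then moved into a more sensitive test. A small remainder can go a long way there. After knockdown, the protein SIRT1 can look depleted across a cell yet still gather at a DNA break, possibly because one site needs so little.

Primary cells likewise need very little antibody, and deglycosylated trastuzumab makes them kill despite its silence in your other assays. Expect a curve shifted about 200-fold rightward, reaching roughly 40% of the parent's lysis at your blank's dose. Subtracting that would shrink your maximum and turn low-dose results negative.

Subtract antibody-free wells containing effectors and targets instead. Give the deglycosylated antibody its own curve, matching the parent's tenfold dilutions from 1,000 to 0.0001 ng/ml in each donor. Count it as negative only where it sits at the antibody-free level.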